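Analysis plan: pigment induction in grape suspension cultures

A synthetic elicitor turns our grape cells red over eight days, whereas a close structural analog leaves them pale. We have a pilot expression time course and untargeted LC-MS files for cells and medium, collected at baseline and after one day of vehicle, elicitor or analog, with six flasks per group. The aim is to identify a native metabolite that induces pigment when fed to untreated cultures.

Candidates will be ranked by their specificity to pigmentation. Ranking by cellular increase would favor responses unrelated to color and discard any signal that cells lose by exporting it.

1. We will confirm that the analog produces no pigment and check that it reaches its site of action. An analog that never gets there would be a misleading control.

2. We will process all four groups together, using the expression pilot to verify that sampling caught the early response before pigmentation developed.

3. We will remove medium ingredients and changes from baseline shared with vehicle. Significant decreases and increases will both be retained.

4. We will compare vehicle, elicitor and analog by ANOVA and Tukey's test. This sets the main ranking. The top tier requires the elicitor to differ from both controls while the analog resembles vehicle. Other differences between elicitor and analog come second, and shared responses come last, however large.

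5. We will integrate every candidate in the raw medium files by mass and retention time, without an intensity threshold. Intersecting the automated cell and medium tables would lose compounds diluted below the peak-picking cutoff. A rise in medium earns promotion even when the cellular level falls. Failure to detect a compound will not exclude it.

6. We will feed the exact leading molecules across doses and measure pigment and viability. Class representatives will be used only in lower tiers, since close relatives can differ in activity.

7. We will compare hits with their structural neighbors and breakdown products. To separate production from depletion, we will measure the biosynthetic enzyme and trace labeled precursors for each building block, since a large native pool can swamp one label. Membrane integrity will be checked before secretion is claimed.

Evidence for this strategy is thin, and decreases may reflect consumption or reduced synthesis. Only the feeding tests will establish activity.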